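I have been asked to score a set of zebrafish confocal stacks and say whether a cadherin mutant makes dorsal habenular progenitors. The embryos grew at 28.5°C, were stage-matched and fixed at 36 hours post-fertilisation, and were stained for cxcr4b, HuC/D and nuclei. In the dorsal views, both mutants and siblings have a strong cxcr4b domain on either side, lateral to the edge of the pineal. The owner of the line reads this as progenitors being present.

Could these domains be something else? That worry belongs to embryos fixed around 28 hours, when paired cxcr4b patches are mostly pineal projection neurons and the habenulae have barely begun to express the gene. These were fixed at 36 hours, when habenular expression is robust, and the signal lies outside the pineal. The straightforward reading therefore holds. I will score left and right in each embryo, compare the genotypes and report that dorsal habenular progenitors form. Routine brn3a staining at 48 hours will show whether they go on to produce neurons.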